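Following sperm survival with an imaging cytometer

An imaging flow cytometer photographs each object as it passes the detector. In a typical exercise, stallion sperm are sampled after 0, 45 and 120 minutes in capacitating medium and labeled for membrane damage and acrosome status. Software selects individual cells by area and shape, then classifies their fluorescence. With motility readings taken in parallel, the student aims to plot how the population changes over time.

Accurate classification cannot rescue an unrepresentative selection. Under capacitating conditions, active sperm gather into clusters that the shape filter rejects, leaving a disproportionate share of dead cells. Expect unfixed samples to lose as much as 20–30 points of apparent membrane integrity and to show excess total acrosome reaction. Even a high acceptance rate offers little comfort, because a whole cluster counts as one rejected object.

The remedy is to mark viability permanently before separating the cells. At each time point, dilute sperm in PBS, expose them to a fixable viability stain for half an hour, and fix in 2% paraformaldehyde. Wash, allow ten minutes in 1% Triton X-100, and wash once more. Finish with ten minutes in Accumax containing about 37.5 µg/mL FITC-PSA. Weak viability staining identifies originally intact membranes, whereas weak PSA staining identifies reacted acrosomes.

Plot percent intact minus percent motile beside the time course. Values should lie around zero or above. Supporting evidence is limited to conventional cytometry and short incubations, so also inspect the rejected images to verify that the clusters have dispersed.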